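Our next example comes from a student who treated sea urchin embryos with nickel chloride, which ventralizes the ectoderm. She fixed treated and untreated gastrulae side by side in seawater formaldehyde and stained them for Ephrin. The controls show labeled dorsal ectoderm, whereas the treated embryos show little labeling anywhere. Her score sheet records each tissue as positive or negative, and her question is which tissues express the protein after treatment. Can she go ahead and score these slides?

Yes, she can. Some of you hesitated over the fixative, so let us recall when it causes trouble. Ectodermal cells send fine projections, called cytonemes, into the blastocoel, and those carry most of the Ephrin signal. Seawater formaldehyde does not keep them. Anyone asking how far the ligand extends, or which cells it could touch, should therefore fix for 20 minutes in formaldehyde made up in PEM, a buffer of PIPES, EGTA and magnesium.

Now look at her score sheet. It asks for a yes or a no for each tissue. The cell bodies of an expressing tissue still stain after routine fixation, and her controls show that they have done so here. Nothing she is recording depends on what lies beneath the epithelium.

So she should proceed in the usual way. She codes the slides, images both groups at the same settings, judges background from a control without primary antibody, and counts the embryos with signal in each tissue. Both groups were fixed identically, which makes the comparison fair. She has no reason to raise another culture.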